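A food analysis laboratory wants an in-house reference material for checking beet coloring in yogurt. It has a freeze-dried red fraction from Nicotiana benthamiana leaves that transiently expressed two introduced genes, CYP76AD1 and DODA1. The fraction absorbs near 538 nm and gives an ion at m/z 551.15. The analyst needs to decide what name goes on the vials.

Start from the enzymes. These two yield betanidin, so any glucose comes from host activity. Attachment at position 5 gives betanin, while position 6 gives gomphrenin I. Either adds 162 to 389, making 551, and both absorb similarly. Neither measurement can therefore name the fraction, but retention can. Resolve standards of both on C18, compare the fraction and confirm with separate spikes. Expect gomphrenin I, probably reflecting this host's preference for position 6. Support for that expectation is slight, so label the vials only after one standard enlarges the peak without splitting it.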